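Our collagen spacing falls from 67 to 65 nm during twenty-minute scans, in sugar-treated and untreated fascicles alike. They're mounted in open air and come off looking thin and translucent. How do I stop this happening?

Your fascicles are drying out, and the best fix is to scan them immersed in buffer. Thinning, translucency and a fall to 65 nm are all typical of water loss, which takes only minutes in something so thin.

1. Mount them in a small chamber of PBS at pH 7.4, with thin Kapton or mica windows. Kapton about 25 micrometres thick works well. Keep the liquid path to about 1 to 2 mm to limit absorption, and collect a buffer-only background in the same cell.

2. Keep them wet during preparation. Equilibrate both groups in the same buffer for at least 30 minutes, hold them in soaked gauze while clamping, and fill the chamber immediately. Set preload and gauge length afterwards, since drying between fixed grips generates tension.

3. Test the arrangement on a spare fascicle. Take short exposures at the start, middle and end of twenty minutes, each at a fresh spot. The spacing should stay within about 0.1 nm of its starting value.

If a chamber won't fit, sandwich the fascicle with a little PBS between two thin films and seal the edges with vacuum grease. For scans without loading, a sealed capillary of buffer is simpler still. A continuous drip is a reasonable fallback on an open tensile rig, although the changing liquid thickness makes background subtraction harder. Occasional spraying is less reliable because hydration cycles and salt accumulates.

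Should any drift remain once the sample is wet, compare a repeatedly exposed spot with a fresh one. A change confined to the exposed spot indicates beam damage, so shorten exposures and step along the fascicle.

Treat the existing scans cautiously, because a 3% shrinkage could swamp any sugar effect. The earliest frames may be usable if mounting was quick. Soaking usually restores much of the spacing, but use fresh fascicles for mechanical comparisons.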